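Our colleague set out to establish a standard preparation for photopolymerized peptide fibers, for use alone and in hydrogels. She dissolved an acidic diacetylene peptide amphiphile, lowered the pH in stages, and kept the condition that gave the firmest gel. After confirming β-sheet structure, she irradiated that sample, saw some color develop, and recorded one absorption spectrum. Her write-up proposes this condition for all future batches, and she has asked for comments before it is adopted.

The color shows that some polymer formed, but nothing here shows that the chosen condition is a good one. She optimized firmness, which does not reliably predict reactivity, and β-sheet content is no safer a guide. Polymerization appears to depend on exactly how adjacent monomers are oriented. Neutralizing their charge can therefore give a better gel and less polymer. The liquids she passed over may already have contained fibers that react more readily.

The essential revision is to choose by the reaction itself. She should dissolve fresh material at around 5 mM, omit added salt, and begin at pH 7 with no gelation step. Parallel samples at pH 5 and 9, together with her present condition, should receive identical illumination, with spectra taken from the first 30 seconds out to one hour. Absorbance integrated across 400 to 700 nm provides the ranking, and A640/A530 indicates how blue and ordered the product is. She should report neither as absolute conversion. A finer pH series around the leader completes the search, even if that sample never gels. If analogs are available, she should test both more and fewer charged residues, since a single residue can change the signal twofold or more.

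For hydrogels, each component should reach the selected pH before mixing. She can start from 50 mM amphiphile in 10% multiarm PEG and add the cross-linker last, preferably trying one opposite in charge to the fibers. After setting, the gels should be irradiated under mineral oil for as long as the slowest takes to reach a constant modulus. Readings before and after exposure at 0.1% strain and 1 Hz, a nonpolymerizing control, and a repeat under service conditions will establish the reinforcement.

Neutral pH has narrow support as an optimum, so the protocol should require a new screen after any change of sequence, salts or lamp.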